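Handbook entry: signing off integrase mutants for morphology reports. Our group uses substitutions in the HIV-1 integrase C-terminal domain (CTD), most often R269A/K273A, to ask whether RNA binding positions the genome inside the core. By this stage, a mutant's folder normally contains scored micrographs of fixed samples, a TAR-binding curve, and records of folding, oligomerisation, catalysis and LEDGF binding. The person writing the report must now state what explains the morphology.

1. Add INI1/SMARCB1 binding to the folder. INI1 and RNA need the same CTD residues, so a mutant can pass every routine control while losing both.

2. Prepare His-SUMO-INI1(183–304), because residues 183–265 alone bind poorly.

3. Assay GST-CTD against this fragment and biotinylated TAR in parallel by Alpha. Work below saturation to expose defects, and at about 100 mM NaCl, since 500 mM weakens only the RNA interaction.

4. Express each result as (mutant − background)/(wild type − background) so the partners can be compared. W235F should retain both and W235E neither.

5. Fit four-parameter curves to reciprocal competition on wild-type CTD. Similar IC50 values, with little effect from an unrelated stem-loop, support overlap.

6. Verify by full-length co-immunoprecipitation, and later by INI1 blots of equal virion amounts, because isolated domains can mislead.

7. Write "RNA-selective" only when RNA binding falls and INI1 binding matches wild type and W235F within replicate variation. Expect R269A/K273A and K264A/K266A to fail, since each impairs both similarly. Their micrographs implicate the shared surface without identifying the responsible partner.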